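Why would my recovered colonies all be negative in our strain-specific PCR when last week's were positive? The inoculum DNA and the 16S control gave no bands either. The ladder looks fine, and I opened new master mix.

The PCR itself failed, most likely because of the new master mix. With both controls blank, this run says nothing about your colonies.

1. Check that the mix contains polymerase and magnesium, was fully thawed and mixed, and was used at the right concentration.
2. If it is a different product, check its activation step, since some hot-start enzymes need 10 to 15 minutes at 95°C.
3. Confirm that nobody edited the cycler program.

Then run 16S on known good DNA with the old mix (or a borrowed one) beside the new, using fresh water and no-template controls. If only the new mix fails, replace it. If both fail, try fresh primer dilutions and another cycler. Keep the plates at 4°C and retest once the controls work.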